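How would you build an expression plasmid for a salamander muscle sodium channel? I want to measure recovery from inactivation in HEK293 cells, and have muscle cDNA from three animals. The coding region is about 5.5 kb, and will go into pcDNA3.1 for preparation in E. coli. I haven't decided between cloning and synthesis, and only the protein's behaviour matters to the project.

Best answer: I'd plan around the fact that a large membrane protein gene must be kept in a bacterium before it reaches your cells. Some such genes come out deleted or scrambled, probably because features of the DNA handicap bacteria that retain the whole thing. A design tool that seeks high expression may leave those features in place.

Your gene is a relative of poison frog NaV1.4, which can rearrange in this vector both with native codons and after human optimization. That is only grounds for suspicion, as many sodium channel genes grow without trouble. But if yours behaves similarly, buying an optimized version as insurance could leave you with inactive DNA and a second bill.

Sequence the cDNA PCR products directly to get a trustworthy reference. Then try the native clone, checking several independent colonies by digest and full sequencing, before and after regrowth. If they stay intact, use one.

If they keep rearranging, don't count on standard optimization. The frog genes become stable when resynthesized to differ maximally from their original DNA while encoding the same protein, and that is worth trying here. Choose the least similar synonym for each codon, remove new repeats and promoter-like motifs, and order with the vendor's optimizer off. Success in a salamander gene is unknown, so repeat the regrowth check, which should show an unchanged plasmid.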